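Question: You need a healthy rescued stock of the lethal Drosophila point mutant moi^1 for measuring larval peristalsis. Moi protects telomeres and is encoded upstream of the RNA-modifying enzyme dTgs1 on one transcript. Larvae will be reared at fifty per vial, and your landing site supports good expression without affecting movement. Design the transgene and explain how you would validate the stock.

Model answer: Insertion effects are the obvious worry, but the stated landing site removes it. More important is that the lesion lies in a template for two products. Breaking something used by two processes can impair both, while only the expected one is noticed. Thus deleting a bacterial gene for an iron-scavenging compound can also abolish a separate antimicrobial, possibly through common machinery, and the scavenger is wrongly named as the inhibitor.

Here the overlooked product would be dTgs1. Survival may need less of it than normal movement does, so a living stock could be mistaken for a healthy one and set the baseline too low.

Although the proteins work independently, moi^1 roughly halves dTgs1, and moi-only rescue leaves peristalsis slow. The mechanism of depletion is unsettled. I would therefore express the genomic fragment, with both reading frames intact, from a tubulin promoter. I would measure dTgs1 on replicated westerns of control, mutant and rescued larvae before the lethal stage, score all emerging adults for wing expansion, and compare peristalsis with background-matched wild type.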